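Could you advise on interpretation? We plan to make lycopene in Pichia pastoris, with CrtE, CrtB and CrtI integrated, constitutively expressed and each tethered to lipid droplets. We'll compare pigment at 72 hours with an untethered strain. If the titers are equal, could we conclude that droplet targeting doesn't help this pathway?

You'd be asking one finite surface to accommodate three newcomers, and sharing can make a capable component look useless. Certain transporters seem not to import ATP into peroxisomes when yeast grow on oleate, probably because an oleate derivative competes for them. Your CrtE and CrtB might likewise keep CrtI off the droplets, masking a real gain.

You could therefore reject only that design. In baker's yeast, several anchors can yield much less than the best one alone, probably from crowding. The evidence across labs is mixed, so check in Pichia. Tether only CrtI first, as its substrate is the most hydrophobic, trying inward and outward orientations. Then try CrtE alone, facing the cytosol. Combine those that help, and judge the result against your best single fusion.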